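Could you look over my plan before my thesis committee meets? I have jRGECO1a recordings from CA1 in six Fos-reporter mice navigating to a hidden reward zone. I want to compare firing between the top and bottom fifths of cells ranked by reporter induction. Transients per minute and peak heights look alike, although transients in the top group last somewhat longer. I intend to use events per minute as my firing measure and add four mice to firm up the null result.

I would spend those extra mice on calibration, since a bigger sample cannot remove a systematic error. For identical spikes in slices, Fos-induced CA1 pyramidal cells give smaller transients than uninduced ones, despite comparable time courses and intrinsic properties. Uniform analysis settings are likely to undercount your top group, so apparent equality suggests that it fires more or patterns its spikes differently.

First, report transient rate, amplitude, duration and integral separately. Counting events discards the extra signal in those longer transients.

Second, express jRGECO1a as before and image neighbouring induced and uninduced cells during current clamp. Evoke, say, one, two, five and ten spikes. At each count, compute g, the induced cells' integrated ΔF/F per spike over the uninduced cells' value.

Third, if responses are close to linear, divide your top-to-bottom ratio of integrated ΔF/F per second by g. Propagate uncertainty across mice, and quote a range if g varies.

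Tell your committee that any uncorrected excess probably understates the firing difference, although this is a working expectation drawn from limited slice data.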